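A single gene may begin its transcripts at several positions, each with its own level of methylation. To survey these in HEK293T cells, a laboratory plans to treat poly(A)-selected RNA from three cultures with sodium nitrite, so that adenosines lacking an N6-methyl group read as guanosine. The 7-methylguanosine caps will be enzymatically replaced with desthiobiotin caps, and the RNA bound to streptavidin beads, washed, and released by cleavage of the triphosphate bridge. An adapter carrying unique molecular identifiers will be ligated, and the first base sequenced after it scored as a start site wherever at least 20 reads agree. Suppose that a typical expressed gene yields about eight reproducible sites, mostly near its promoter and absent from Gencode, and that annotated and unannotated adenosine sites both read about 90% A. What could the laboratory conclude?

Let's start with what the readout detects. An A at the first position means that adenosine resisted nitrite, as cap-adjacent N6,2'-O-dimethyladenosine (m6Am) would.

Could the extra sites be broken ends? Nitrite damages RNA, and reproducible breaks could pass a 20-read threshold. However, fragments would have to survive both cap selection and cap-dependent release. More decisively, internal adenosines are overwhelmingly unmethylated, so false starts would read mostly G. Substantial contamination would pull the unannotated sites well below the annotated ones, yet both read 90% A. Their clustering near promoters also fits real initiation.

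Could conversion simply have failed? That would make both classes read A, but we would need about 90% of unmethylated adenosines to escape. The bodies of the same reads would make this obvious, since their adenosines should read almost entirely G. A few percent escaping would barely alter our estimate.

With that conversion confirmed, we can conclude that typical genes use multiple real start sites, about eight at this depth, most of which Gencode misses. The unannotated adenosine starts are about as heavily methylated as annotated ones, at roughly 90% m6Am. Starts at other bases lack this methylation check, but are supported by the same cap selection.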